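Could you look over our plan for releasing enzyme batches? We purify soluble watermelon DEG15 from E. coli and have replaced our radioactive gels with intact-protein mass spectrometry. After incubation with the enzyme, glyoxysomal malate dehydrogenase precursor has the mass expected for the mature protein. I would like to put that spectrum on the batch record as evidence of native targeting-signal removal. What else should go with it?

Add spectra for thiolase and glyoxysomal citrate synthase precursors, and release a batch only if both give mature products absent from buffer-only and inactive-enzyme controls. Even an exact mass cannot validate your present substrate, because its junction is so vulnerable that unrelated proteases, or DEG15 acting nonspecifically, can cut it correctly. Be prepared for every bacterial batch to fail, even with calcium and calmodulin, and keep the requirement regardless. Evidence for this assay is limited, so check it with plant-derived DEG15 dimer if you can.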